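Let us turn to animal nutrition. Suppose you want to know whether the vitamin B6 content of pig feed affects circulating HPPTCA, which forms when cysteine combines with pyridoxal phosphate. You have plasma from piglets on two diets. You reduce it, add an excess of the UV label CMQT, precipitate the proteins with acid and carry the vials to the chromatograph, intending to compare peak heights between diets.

Each peak records how much compound has acquired its label by the moment of injection. Cysteine gets there in minutes. HPPTCA starts only after acidification, reacting with the remaining CMQT over about five hours and then staying stable. Rush the vials through, and whichever diet runs later can look richer in HPPTCA, while cysteine gives no warning. So let every acidified tube, standards included, stand for five hours at room temperature. Do not assume that this timing transfers exactly to pigs. Follow one extract hourly and the next morning to locate the plateau.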